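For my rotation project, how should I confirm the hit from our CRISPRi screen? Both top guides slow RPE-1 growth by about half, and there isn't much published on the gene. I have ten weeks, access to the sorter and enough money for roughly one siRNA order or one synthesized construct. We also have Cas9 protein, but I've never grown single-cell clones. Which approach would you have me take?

I'd spend the money on a rescue construct. Two guides already make a random off-target unlikely, but both could be silencing a neighbouring gene, which rescue would expose. A cDNA under a different promoter normally escapes CRISPRi, provided you leave out the guide sites around the start of the transcript.

First check for another transcription start site within a kilobase or two, look the gene up in DepMap, and measure it and any close neighbour by qPCR. Order the main RPE-1 isoform this week, untagged, in a lentiviral vector with a fluorescent marker your cells lack. Avoid relying on puromycin, as hTERT RPE-1 is often already resistant.

Sort pools carrying the cDNA or empty vector, favouring modest expression, then add each guide or a non-targeting control. Mix with guide-free cells and follow the guide-positive fraction by flow for two weeks, in three replicates. Rescue should stop the dropout. Allowing three weeks for synthesis, you'd finish around week eight.

If the cDNA is too large or expensive, buy siRNAs instead and test two or three individually at about 10 nM. Skip clones, which are slow and select against poor growers. If rescue fails despite good expression, try pooled Cas9 knockout, with a cutting control because breaks alone slow RPE-1 through p53.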